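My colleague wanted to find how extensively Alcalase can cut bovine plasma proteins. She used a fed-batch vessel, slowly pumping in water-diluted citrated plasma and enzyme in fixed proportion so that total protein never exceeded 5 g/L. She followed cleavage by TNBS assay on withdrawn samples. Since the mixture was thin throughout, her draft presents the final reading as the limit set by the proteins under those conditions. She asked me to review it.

Citrated plasma carries dialysable components that can depress measured Alcalase hydrolysis by roughly a third, even at 5 g/L. Slow feeding does not remove them, so her reading cannot establish the proteins' limit. She should dialyse the feed cold against distilled water, with a cutoff near 14 kDa, until the bath stays around 1 µS/cm. She should then remeasure protein, reset the dilution and enzyme dose accordingly, and repeat the run beside an untreated one. The effect's size is not widely established, and that pair will show it for her plasma.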